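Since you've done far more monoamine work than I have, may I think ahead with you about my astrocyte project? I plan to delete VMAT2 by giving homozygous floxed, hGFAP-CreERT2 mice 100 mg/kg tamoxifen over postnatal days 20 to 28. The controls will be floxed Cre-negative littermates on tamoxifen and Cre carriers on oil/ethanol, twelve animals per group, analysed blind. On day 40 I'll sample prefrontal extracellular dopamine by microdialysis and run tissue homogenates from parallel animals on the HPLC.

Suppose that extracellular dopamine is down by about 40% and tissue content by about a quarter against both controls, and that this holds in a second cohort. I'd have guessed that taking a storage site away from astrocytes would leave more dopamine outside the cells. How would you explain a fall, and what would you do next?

A dopamine molecule released in prefrontal cortex meets relatively few dopamine transporters. It lingers until it enters a noradrenergic terminal or an astrocyte, the latter through carriers such as OCT3. Inside an astrocyte with VMAT2, it could be sheltered in a vesicle and later returned. Without VMAT2, it remains exposed to MAO and COMT. Its destruction keeps cytosolic dopamine low and the inward gradient steep, so a temporary store becomes a permanent sink.

Deletion in dopamine neurons would also lower both measurements, and constitutive hGFAP-Cre does reach neurons through their progenitors. Here, however, recombination is induced at days 20 to 28, long after midbrain dopamine neurons were born, and they do not appreciably express GFAP. Explaining a quarter of tissue dopamine would require substantial recombination in the cortically projecting population, whereas only sporadic leak is plausible. Tamoxifen or its metabolites could linger to day 40, but the treated littermates share that exposure.

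The likeliest explanation is therefore increased astrocytic breakdown of dopamine after loss of protected storage. It accounts for both falls, with the tissue deficit probably including dopamine that neurons no longer recapture. The next step is to measure DOPAC, HVA and 3-methoxytyramine, expecting higher metabolite-to-dopamine ratios, and test whether MAO-B or OCT3 inhibition narrows the gap between genotypes. VMAT2 loss should be confirmed in sorted astrocytes, with a reporter and tyrosine hydroxylase stain documenting spared neurons. Restoring VMAT2 selectively in prefrontal astrocytes would be the decisive test and should bring dopamine back up.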